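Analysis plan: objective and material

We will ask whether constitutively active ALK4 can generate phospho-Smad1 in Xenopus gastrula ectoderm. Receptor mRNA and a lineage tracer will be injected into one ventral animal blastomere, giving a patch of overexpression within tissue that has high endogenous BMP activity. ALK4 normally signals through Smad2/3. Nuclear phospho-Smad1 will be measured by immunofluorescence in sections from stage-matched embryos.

The primary analysis will allow for a decrease. In the fly larval wing pouch, the corresponding activated receptor, Baboon, extinguishes normal phospho-Mad, although it elevates that signal in cultures overexpressing Mad. Frog ectoderm need not respond the same way, but counting only brighter patches would record any such inhibition as inactivity.

1. Tracer-only and ALK4 embryos will be stained in one batch and imaged at identical settings. For each embryo, we will divide background-corrected nuclear intensity in labeled ventral ectoderm by that in adjacent unlabeled ventral ectoderm. Groups will be compared with a two-sided test, accounting for clutch. BMP type I receptor knockdown will provide the reference for loss. A ratio below the tracer-only value will be reported as inhibition of BMP signaling.

2. Capacity to generate phospho-Smad1 will be assessed independently of that outcome. We will deplete Smad2/3 with and without ALK4 and verify the depletion. Strong staining specific to the combination will indicate an activity that the preferred substrates ordinarily restrain.

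3. The combination will be repeated with BMP type I receptors knocked down sufficiently to remove the endogenous signal. Persistence will support output from ALK4 itself, whereas disappearance will show dependence on BMP receptors.

4. Any loss will be followed up separately by co-expressing a type II receptor used by both pathways, with that partner alone as a control. Recovered staining will count as restored BMP signaling only if BMP type I receptor knockdown removes it.

5. Conclusions will refer to overexpressed ALK4 in gastrula ectoderm. Statements about its normal function will require mutants, and any additional stage will receive its own inside-to-outside comparison.

We will report that ALK4 can generate phospho-Smad1 in this tissue if the transgene-dependent signal survives step 3, even if ALK4 alone darkens the patch.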